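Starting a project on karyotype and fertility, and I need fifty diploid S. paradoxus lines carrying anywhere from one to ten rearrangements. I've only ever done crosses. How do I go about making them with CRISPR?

I'd cut Ty repeats with one guide, so that repair between copies creates random rearrangements. Pick two or three guides with roughly five to twenty targets in your strain's assembly, since Ty content varies.

Transform stable haploids (HO deleted) with a drug-selectable Cas9 and guide plasmid using lithium acetate, trying a gentler 37 °C heat shock. Include a no-guide control and expect heavy killing. Restreak survivors, lose the plasmid, screen about 150 by pulsed-field gel and confirm keepers with long reads, rejecting aneuploids. Repeat rounds for higher counts.

Cross each to an unrearranged partner for heterozygous diploids, where fertility effects should show, and freeze them immediately.

Pilot this first, since haploids may just collapse cut elements to solo LTRs. If so, try diploids with galactose-inducible Cas9, inducing for two to four hours. Longer induction probably adds little, as survivors can lose Cas9 and stop changing.

If you need defined breakpoints, use two guides and two bridging donors per translocation, which is cleaner but slower.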